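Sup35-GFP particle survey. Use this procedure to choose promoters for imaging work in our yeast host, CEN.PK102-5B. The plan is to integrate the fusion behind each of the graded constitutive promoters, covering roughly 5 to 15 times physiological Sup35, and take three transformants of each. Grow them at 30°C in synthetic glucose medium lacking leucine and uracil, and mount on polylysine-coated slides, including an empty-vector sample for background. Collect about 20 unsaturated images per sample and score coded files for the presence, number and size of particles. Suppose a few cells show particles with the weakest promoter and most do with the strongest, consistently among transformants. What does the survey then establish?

If this survey led you to the wrong promoter despite clean backgrounds and agreeing transformants, the cause would have to be something those checks cannot see. One candidate is the host's prion state. A resident prion such as [PIN+] strongly promotes aggregation of overproduced Sup35, would be inherited by all the transformants, and would be invisible in the empty-vector sample. To create a false trend, though, it would have to differ systematically between promoter groups, which is unlikely with one parent and three concordant transformants each. It could well set how much expression is needed for particles, but it would also be present in your later imaging. It matters mainly if you change hosts or claim that the particles form without seeding.

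The other candidate is visibility. Stronger expression makes particles brighter, so you might miss some with the weakest promoter, and coding the files would not prevent that. However, the range is only about threefold, even the lowest level is five times that of a fairly abundant protein, and the diffuse background rises with expression too. Faint particles and apparent sizes could be affected, but this is unlikely to explain a shift from a few cells to most. Visible particles are also what you are selecting for.

The survey therefore establishes that, in your CEN.PK102-5B stock under these conditions, stronger Sup35-GFP expression reproducibly gives a larger fraction of cells with visible particles. That is enough to choose promoters. Use the strongest when you want particles in most cells, and the weakest when you want mostly diffuse fluorescence with occasional particles. Whether the particles are amyloid or heritable [PSI+] is a separate question that you need not settle to make this choice.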